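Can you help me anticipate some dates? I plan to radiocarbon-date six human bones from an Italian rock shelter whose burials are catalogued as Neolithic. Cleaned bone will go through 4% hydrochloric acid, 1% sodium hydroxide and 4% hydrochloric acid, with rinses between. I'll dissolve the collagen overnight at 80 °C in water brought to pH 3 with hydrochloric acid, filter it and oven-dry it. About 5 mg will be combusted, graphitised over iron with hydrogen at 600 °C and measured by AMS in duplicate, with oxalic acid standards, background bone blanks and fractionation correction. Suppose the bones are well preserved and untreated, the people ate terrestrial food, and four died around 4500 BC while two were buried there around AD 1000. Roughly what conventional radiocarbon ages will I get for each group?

I'll start with what this preparation assumes. Acid, alkali and acid followed by gelatinisation is meant for bone that retains collagen, with contaminants that are mainly carbonates and soil humics. Reading the result against the atmosphere also assumes that the person's carbon came from land-based food. Well-preserved, untreated bones from people with terrestrial diets meet those conditions, so I don't expect a problem from consolidants or reservoir offsets.

Could the laboratory add enough carbon to matter? Hydrochloric acid and sodium hydroxide contribute no organic carbon, and the final acid step removes carbon dioxide absorbed during the alkali wash. Five milligrams of collagen gives roughly 2 mg of carbon, which is a comfortable amount. Even 1% modern contamination, about 20 micrograms, would make the older bones only about 80 years too young and the younger ones about 10. Combustion and graphitisation usually add much less, and the bone blanks would reveal that level. The oxalic acid standards and fractionation correction deal with instrumental bias, so I would expect any remaining shift to be a few decades at most.

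That leaves the conversion from calendar dates. Conventional ages use the Libby half-life, count back from AD 1950 and assume constant atmospheric radiocarbon. A death in 4500 BC is about 6,450 calendar years before 1950, but the atmosphere then was richer in radiocarbon, and the conventional age comes out roughly 800 years lower. Around AD 1000, which is 950 years before 1950, the conventional age runs somewhat higher than the calendar interval.

I would expect roughly 5,650 to 5,700 BP for the four Neolithic people and roughly 1,000 to 1,080 BP for the other two, with measurement uncertainties of around 25 to 40 years. The groups will be separated by about 4,600 radiocarbon years, and the two later burials will show clearly as medieval despite their catalogue entries.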